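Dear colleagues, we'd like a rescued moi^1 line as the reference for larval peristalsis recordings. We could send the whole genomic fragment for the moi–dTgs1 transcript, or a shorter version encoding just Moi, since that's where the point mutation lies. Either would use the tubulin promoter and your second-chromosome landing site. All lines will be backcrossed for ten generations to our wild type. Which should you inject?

Thanks for the details. Genetic background is what most people would query in a movement assay, but your backcrossing deals with that.

What catches our attention is that the shorter version assumes a lesion harms only one of two things made from the same source. Mutations often reach beyond their apparent target, because the parts of a molecule influence each other. In the signalling protein GEF-H1, for instance, a substitution that seems to remove a binding contact actually increases inhibitory phosphorylation far along the chain.

For you, the molecule is the RNA and the remote casualty is dTgs1. Its coding sequence is untouched, yet moi^1 animals have only about half the normal amount. How that happens hasn't been established. With Moi alone they survive but contract less often, so real defects in your experimental larvae would look smaller, or disappear.

Please send the whole fragment, with both coding sequences intact, since this allele leaves both products needing rescue. Once the line is made, run replicated dTgs1 westerns alongside wild type and unrescued mutants, sampling before the mutants die, and compare peristalsis with your wild type. One or two copies of the complete construct are compatible with survival. To check for subtler dosage effects, record wild-type larvae carrying zero, one and two copies, with matched insertion-site controls.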